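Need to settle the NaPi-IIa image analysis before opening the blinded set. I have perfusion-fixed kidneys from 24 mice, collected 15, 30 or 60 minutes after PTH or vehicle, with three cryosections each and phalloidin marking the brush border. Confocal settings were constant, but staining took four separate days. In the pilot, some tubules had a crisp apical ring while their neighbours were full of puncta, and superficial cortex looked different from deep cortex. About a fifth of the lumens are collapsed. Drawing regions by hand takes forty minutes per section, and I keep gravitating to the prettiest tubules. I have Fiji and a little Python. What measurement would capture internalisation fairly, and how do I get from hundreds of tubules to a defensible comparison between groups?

Measure the fraction of each tubule's background-subtracted NaPi-IIa signal inside the phalloidin-defined brush border. This ratio largely cancels staining differences. Also report total intensity, because degradation can mask internalisation.

Sample about ten proximal tubules per cortical zone per section by random grid, viewing only phalloidin. Analyse superficial and deep cortex separately, since segments respond differently. Exclude collapsed lumens by a fixed rule, checking exclusions by group.

Outline tubules with Cellpose, or quick polygons if that fails, then threshold phalloidin in a Fiji macro, excluding basal actin. Validate against hand-drawn pilot regions and freeze the settings.

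Average to one value per mouse per zone, so n is 24. Fit treatment, time and their interaction, adding staining day, provided groups were spread across days. Otherwise, restain a balanced batch.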